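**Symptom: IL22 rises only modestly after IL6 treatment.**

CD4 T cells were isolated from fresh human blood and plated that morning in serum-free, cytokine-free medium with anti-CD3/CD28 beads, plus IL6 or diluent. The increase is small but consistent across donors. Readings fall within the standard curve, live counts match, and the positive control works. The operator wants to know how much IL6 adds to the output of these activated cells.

**Assessment:** A diluent control can mislead when the medium supplies IL7 for survival, because IL7 may boost the IL6 response while producing little IL22 itself. That calls for a washout and parallel arms with and without IL7. These cells went straight from blood into cytokine-free medium, so there is no maintenance IL7 to remove.

**Action:** Proceed with the standard paired analysis. Subtract each donor's diluent mean from that donor's IL6 mean, then report the average difference and its confidence interval as the effect of IL6 on bead-activated cells.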